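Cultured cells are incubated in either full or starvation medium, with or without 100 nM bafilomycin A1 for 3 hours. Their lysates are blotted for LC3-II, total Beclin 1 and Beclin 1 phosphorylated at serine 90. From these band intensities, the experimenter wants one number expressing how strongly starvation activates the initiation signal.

Use only the drug-free lanes, calculating P(starved)/P(fed), where P is phospho-S90 over total Beclin 1.

This follows because two inputs reach S90. Starvation is one, and bafilomycin is another, even with nutrients present. N-acetylcysteine blocks the drug's contribution, suggesting reactive oxygen species as the link. A ratio of treated lanes thus measures starvation against an already stimulated baseline and can understate the response. Only the untreated pair isolates nutrient withdrawal. Evidence across cell types is limited, so gauge your own baseline shift with P(fed with bafilomycin)/P(fed).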